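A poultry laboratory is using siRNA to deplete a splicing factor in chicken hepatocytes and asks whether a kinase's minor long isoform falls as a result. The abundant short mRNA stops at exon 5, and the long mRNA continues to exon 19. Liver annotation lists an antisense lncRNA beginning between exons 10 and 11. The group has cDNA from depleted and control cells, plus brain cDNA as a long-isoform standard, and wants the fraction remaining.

Consider where a molecule containing the last exons could have started. It may come from exon 1. It may also come from the lncRNA promoter, if that fires bidirectionally and a new sense exon splices onto exon 11.

Let these sources contribute A and B in control cells. Suppose depletion leaves a fraction r of A and does not affect B. A distal junction assay reports:

Apparent fraction remaining = (rA + B)/(A + B).

Even complete loss leaves a floor of B/(A + B). If the sources start out equal, abolishing the long isoform looks like halving it. Sequencing the amplicon reveals nothing, since both give the same product.

Recovering r requires excluding B. Place the forward primer in exon 10, before the internal promoter, and the reverse in exon 11. The spliced product now gives rA/A = r. Calculate r = E^(control Cq − depleted Cq), where E is the per-cycle amplification factor, and divide by the corresponding reference-gene ratio.

Mouse heart makes such an RNA at Trdn, but B could be zero here. Check by stranded RNA-seq or 5′ RACE, and use long-range PCR to confirm that the measured transcripts reach exon 19.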